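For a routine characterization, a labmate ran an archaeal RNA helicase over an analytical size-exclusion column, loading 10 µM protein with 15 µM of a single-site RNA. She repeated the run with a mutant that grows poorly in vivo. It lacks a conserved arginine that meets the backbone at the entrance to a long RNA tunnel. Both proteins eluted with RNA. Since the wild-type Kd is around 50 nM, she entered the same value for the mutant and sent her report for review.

The customary reading treats matching complex peaks as matching affinities, but samples loaded so far above Kd can look alike despite a real difference. At loading, the bound protein fraction is [S − sqrt(S² − 4PR)]/(2P), where P and R are total protein and RNA, and S adds Kd to their sum. Her mixture gives 99% at 50 nM and 92% at 500 nM.

Co-elution was the likely outcome from the start. A tunnel that loses one outer contact still grips RNA along the rest of its length, even if that residue is important for growth. Dilution and separation on the column can expose a short-lived complex, but survival does not supply a Kd.

She should replace the number with “binds RNA under these conditions,” then run gel shifts with trace RNA and protein spanning roughly 1 nM to 5 µM. That check matters because such mutants have behaved differently in different hands, and direct evidence is scant. The growth defect needs its own explanation, possibly a disrupted protein contact.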